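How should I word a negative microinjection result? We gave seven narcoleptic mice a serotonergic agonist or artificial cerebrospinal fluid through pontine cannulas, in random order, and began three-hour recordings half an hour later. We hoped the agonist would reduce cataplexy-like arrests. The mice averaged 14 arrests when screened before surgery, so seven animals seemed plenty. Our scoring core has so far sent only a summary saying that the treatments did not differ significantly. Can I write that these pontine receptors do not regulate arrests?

That sentence could dismiss a working drug on the strength of an experiment unable to detect it. A pontine implant combined with a recent vehicle infusion can itself eliminate around 95% of arrests. Your control mean could be near 0.7, which would be only about five events across all seven mice.

Ask for the raw vehicle counts, because the size of this drop is not well established and yours may differ. Take the mean vehicle count per mouse as m and the rate ratio you care about as R. Then n = 7.85 × [1/m + 1/(Rm)] / (ln R)² approximates the crossover size for 80% power at a two-sided 5% level. A halving from 0.7 takes about 70 mice, and more if sessions are variable.

If your counts are that sparse, call the result inconclusive. Give the rate ratio's confidence interval and show the preoperative rate beside both treatments. Before repeating the work, pilot ways to restore control arrests, such as remote infusion or longer recovery. Both remain untested, so verify that the counts actually rise.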